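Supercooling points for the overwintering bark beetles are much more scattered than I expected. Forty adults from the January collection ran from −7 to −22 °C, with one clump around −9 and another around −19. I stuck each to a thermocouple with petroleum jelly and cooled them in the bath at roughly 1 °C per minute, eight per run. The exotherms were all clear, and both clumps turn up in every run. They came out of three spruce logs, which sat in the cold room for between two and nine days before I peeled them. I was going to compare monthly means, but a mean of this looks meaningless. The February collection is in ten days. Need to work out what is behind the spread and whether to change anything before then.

My best bet is that the two clumps are real: beetles carrying ice nucleators, probably in the gut, freeze near −9 °C, and clean ones reach −19 °C. Surface moisture from peeling could also seed early freezing. Next come differences between logs, including lost hardiness after up to nine days in the cold room. The cooling rate is standard, and both clumps appear in every run, so I'll keep the bath settings.

First I'll plot the January values by log, holding time and thermocouple channel. Sorting by log would suggest source or storage, though I may not be able to separate them. Sorting by channel would call for a calibration check.

Before February, I'll fetch a spare log and run fifteen beetles surface-dried and fifteen deliberately damp, then dissect them for gut contents, sex and nematodes. If drying removes the warm clump, it's moisture. If warm freezers have fuller guts, it's food. If nothing sorts them, I'll treat the mixture as a feature of the population.

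For February, I'll keep logs outdoors in shade, peel within a day, and run only live, blotted beetles, mixing logs within runs. I'll handle an extra subset the January way for comparison. Instead of monthly means, I'll show every point and report the proportion freezing above about −14 °C, plus each clump's median.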